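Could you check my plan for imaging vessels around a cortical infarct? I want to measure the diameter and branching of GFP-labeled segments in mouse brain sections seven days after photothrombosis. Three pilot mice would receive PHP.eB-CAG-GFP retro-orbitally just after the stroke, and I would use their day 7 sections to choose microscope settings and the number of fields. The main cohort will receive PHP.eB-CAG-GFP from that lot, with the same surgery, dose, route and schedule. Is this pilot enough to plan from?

Yes. Reporter pilots can mislead when they stand in for a different construct sent through the circulation to injured tissue. A week after stroke, for example, about half the cells labeled by intravenous PHP.eB-GFP are endothelial, whereas the share with NeuroD1-GFP is near 1%. That kind of project needs both vectors compared in injured mice. Your main cohort gets the very vector you are piloting, under the same conditions, so the pilot samples the labeling you will actually image.

1. Prepare the three mice exactly as you will the main cohort, including the interval between stroke and injection. Perfuse on day 7, and use your intended fixation and section thickness.

2. Stain for CD31 to identify vessels. Expect plenty of green endothelium near the lesion, along with other green cells, so require CD31 overlap before tracing a segment.

3. Define the sampling region by its distance from the infarct border, and use that definition in every animal.

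4. Choose laser power and gain so that bright vessels do not saturate and fine capillaries remain visible. Set the pixel size and z-step to resolve the narrowest vessels you intend to measure, and save those settings.

5. Count usable labeled segments per field in each mouse. Divide the number of segments you want per animal by that count to get the number of fields, using the lowest-yielding mouse to leave some margin.

6. Run a few stacks through your diameter and branching analysis, and check the traces by eye. Time the acquisition as well, so that you know how many microscope hours to reserve.

Go ahead with the GFP pilot as designed, and book the main imaging sessions from its counts.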